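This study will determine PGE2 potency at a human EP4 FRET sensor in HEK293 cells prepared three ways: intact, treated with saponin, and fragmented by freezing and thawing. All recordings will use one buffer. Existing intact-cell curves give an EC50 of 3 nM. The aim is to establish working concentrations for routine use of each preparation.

Ligand affinity at prostanoid receptors often falls when membrane integrity is lost, even with a common buffer and no signal amplification. Dosing around 3 nM could therefore miss the plateau. We will provisionally assume EC50 values of 30 to 90 nM in fragments, a 10- to 30-fold rise, and 15 to 30 nM after saponin.

Each preparation will receive eight half-log concentrations spanning 0.9 nM to 3 µM. Beforehand, one sample will receive 30 nM followed by a saturating dose. Its fractional response f will give EC50 = 30 nM × (1 − f)/f, assuming a unit Hill slope, and we will recentre if necessary.

Raw baselines and amplitudes will be reviewed first, and only saturating curves will be normalized. Flat curves will be flagged as possibly reflecting an already active sensor. Exponential washout rates will provide a separate check on affinity.

Since evidence across laboratories is mixed, the assumed shifts will be tested against concurrent intact controls. Measured values will be reported separately for each preparation.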